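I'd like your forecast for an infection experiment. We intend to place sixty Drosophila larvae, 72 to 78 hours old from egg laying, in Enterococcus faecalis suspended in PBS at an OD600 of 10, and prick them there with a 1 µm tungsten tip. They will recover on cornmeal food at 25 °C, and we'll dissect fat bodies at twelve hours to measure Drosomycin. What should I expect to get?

Your forecast depends on the moment when the needle opens a body that is under pressure. An opening made to let something in can also let the insides out, so that a small intended injury becomes a large and variable one.

Larvae at this stage regularly expel gut and fat body when pricked in PBS, and you should expect the same in your suspension, however sharp the tip. I would predict fewer usable animals than you are counting on, with damaged fat bodies among the survivors. Drosomycin may well rise, but you could be attributing to bacteria a response that partly reflects torn organs.

Separate the bacterial exposure from the puncture, and make the puncture under mineral oil. Experience shows that this keeps the organs in place, although I can offer neither a tested explanation nor a survival rate. Dip rinsed larvae briefly in your suspension, then transfer them to 50 µL of oil on about eight sheets of parafilm. The coating still infects. Prick laterally in abdominal segment 7 or 8. Put sterile-wound and unwounded controls straight into clean oil, and give all three groups ten minutes in oil on ice before returning them to food. Remove any with extruded tissue, and use a small pilot to learn how many of your sixty will reach dissection.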